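Dear student,

A stump of folded protein, left by a cut halfway through a region, may be worse than having none of that region. Partial truncations can be dead while the complete deletion shows activity, possibly because the stump misfolds or obstructs the rest.

Gene control offers a cousin. Destroy a DNA site that keeps a repressor in check, and the gene goes silent. Destroy the repressor's site as well, and it speaks again. In each case, a mutation's outcome depends on how the surviving parts respond.

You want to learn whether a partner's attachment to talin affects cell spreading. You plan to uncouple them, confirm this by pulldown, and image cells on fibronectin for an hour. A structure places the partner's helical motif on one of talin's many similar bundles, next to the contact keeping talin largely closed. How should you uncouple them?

The obvious target sits where one part of the molecule restrains others, and damage at such places can release activity. Here the neighbouring bundles are the survivors whose behaviour may change. Your supposedly uncoupled cells could contain more complex, and you would misread their spreading. Further cutting, which sorts out the earlier cases, wouldn't guarantee you a non-binder.

Wild-type talin may be a masked, low starting point. Deleting or even destabilising a proven bundle can push recovery above it, plausibly by exposing other sites, though that explanation is untested. Work on the partner instead. Delete its motif, or substitute alanine for the most buried hydrophobic residues, which should defeat every bundle recognising it. Before imaging, check in three pulldowns, normalised to captured bait, that recovery falls to tag-only background.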